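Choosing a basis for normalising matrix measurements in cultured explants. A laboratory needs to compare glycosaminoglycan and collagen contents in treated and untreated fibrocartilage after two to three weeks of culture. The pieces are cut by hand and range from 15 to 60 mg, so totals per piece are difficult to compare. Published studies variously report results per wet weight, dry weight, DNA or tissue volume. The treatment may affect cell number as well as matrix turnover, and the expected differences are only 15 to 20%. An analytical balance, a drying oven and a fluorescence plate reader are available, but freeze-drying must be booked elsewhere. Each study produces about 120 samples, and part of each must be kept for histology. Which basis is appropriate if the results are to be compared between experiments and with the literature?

Use dry weight, reporting GAG and collagen as µg per mg. It is widely published and unaffected by swelling. Wet weight is risky here, because a rise in water content from 75% to 80% lowers apparent matrix concentration by 20%, as much as the expected effect. DNA may change with treatment, and the volume of hand-cut pieces is too imprecise.

Blot and weigh each whole explant, remove a consistently positioned histology slice, and immediately reweigh the remainder. Dry it in a preweighed tube at 60°C to constant mass, usually 24 to 48 hours, and cool it in a desiccator. Digest overnight with papain at 60°C, then use that digest for DMMB, hydroxyproline and DNA assays. The first two need absorbance, so check that the reader offers it. Freeze-drying is only worth booking if native proteins are also needed.

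The smallest portions will dry to about 2 mg, so the balance should read to 0.01 mg. If it reads only to 0.1 mg, borrow a finer one or cut larger pieces.

Report water content and DNA per dry weight alongside, allowing conversion to most published formats. Include day 0 tissue from each animal and a pooled digest on every plate to link experiments. Because collagen makes up most of the dry mass, its loss can barely alter that ratio, so also assay matrix released into the medium.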